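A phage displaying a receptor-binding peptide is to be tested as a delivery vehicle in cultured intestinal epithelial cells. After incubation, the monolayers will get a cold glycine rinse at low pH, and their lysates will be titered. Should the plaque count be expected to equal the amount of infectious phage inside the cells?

The count will be too high if surface phage survives the rinse. With phage PK1A2 on kSK-N-SH cells, cold acid leaves phage attached and alters morphology, whereas a full protocol of medium washes, warm incubations with soluble polysialic acid (its receptor) and PBS washes clears visible surface phage. Neither outcome necessarily transfers to your system. Bind fluorescent phage at 4 °C to inhibit uptake, then compare rinsed and unrinsed wells. Keep acid if signal reaches background and controls show cells and internal phage unharmed. If phage remains, try the matching soluble receptor.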